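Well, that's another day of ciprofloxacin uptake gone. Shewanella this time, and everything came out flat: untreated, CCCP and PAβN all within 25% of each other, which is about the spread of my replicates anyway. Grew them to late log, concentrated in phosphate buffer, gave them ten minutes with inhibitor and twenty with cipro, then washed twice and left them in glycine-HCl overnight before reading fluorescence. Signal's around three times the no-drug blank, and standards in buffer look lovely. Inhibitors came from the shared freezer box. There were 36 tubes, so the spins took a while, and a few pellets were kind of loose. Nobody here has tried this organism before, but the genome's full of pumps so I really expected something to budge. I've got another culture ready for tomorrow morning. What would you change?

I'd change the harvest first. Ciprofloxacin leaks out during slow washes, erasing differences, and loose pellets add scatter. Your cells may also have had little efflux to inhibit if the buffer lacked an energy source. Weak signal and ineffective inhibitors come next.

For tomorrow:

1. Cut down to untreated and CCCP in triplicate, with matched solvent and a no-drug blank for each. Stagger the starts so nothing waits.
2. Use mid log cells at about OD600 5 in buffer with 20 mM sodium lactate, since many Shewanella use glucose poorly. Keep them shaking at their growth temperature.
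3. Make fresh CCCP in DMSO, as the shared stock is an unknown. Give 100 µM for ten minutes, then 10 µg/mL ciprofloxacin for twenty.
4. Dilute 0.5 mL samples into 1 mL ice-cold buffer, spin cold for one to two minutes at about 13,000 g, and wash once, quickly and cold. Pipette off the supernatant, and check OD on a little of the wash suspension to correct for lost cells.
5. Extract as before, spin out debris, and read against standards made in blank cell extract. Ciprofloxacin fluorescence depends on pH, and extracts can quench it, so good buffer standards don't validate your samples.

Add a second set of tubes that you deliberately wash at today's pace. If only the fast set shows a CCCP effect, you've found the problem. Run wild type E. coli too if it's handy: a response there but not in Shewanella points to the organism's conditions, so titrate CCCP next. If neither responds, suspect handling or detection.

Leave PAβN out for now, since it also permeabilises membranes and can give a fluorescent cleavage product.

If the scatter persists, spin cells through silicone oil to avoid washing. Alternatively, follow ethidium accumulation live in a plate reader to establish that you can detect efflux before spending another day on ciprofloxacin.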